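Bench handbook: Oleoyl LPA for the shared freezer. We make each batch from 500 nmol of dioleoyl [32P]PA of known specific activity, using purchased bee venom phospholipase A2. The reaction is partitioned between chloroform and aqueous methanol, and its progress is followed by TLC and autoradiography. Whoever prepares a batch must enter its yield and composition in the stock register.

A lone LPA spot cannot justify either entry. The enzyme can also generate unlabelled monoolein, probably through phosphatase contamination. The evidence is qualitative, so check every lot.

1. Incubate a parallel tube without enzyme, to establish background phosphate release.
2. Count the input and keep both phases, because label removed from LPA ends up in the aqueous layer.
3. Re-extract that layer with butanol before counting its phosphate, so that stray LPA is not mistaken for breakdown.
4. Calculate f = (digest phosphate counts − control phosphate counts) / input counts. Complete digestion through LPA leaves at most 500 × (1 − f) nmol of it.
5. Develop a second plate in hexane/diethyl ether/acetic acid (60:40:1) with monoolein, diolein and oleic acid standards, and spray it with primuline. These lipids leave no mark on film and bunch at the front in phospholipid solvents.
6. If monoolein appears, purify the batch by preparative TLC and restain it. Use less enzyme or time in future to limit the loss.
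7. Register the amount as recovered LPA counts divided by decay-corrected specific activity, which the side reaction does not alter.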